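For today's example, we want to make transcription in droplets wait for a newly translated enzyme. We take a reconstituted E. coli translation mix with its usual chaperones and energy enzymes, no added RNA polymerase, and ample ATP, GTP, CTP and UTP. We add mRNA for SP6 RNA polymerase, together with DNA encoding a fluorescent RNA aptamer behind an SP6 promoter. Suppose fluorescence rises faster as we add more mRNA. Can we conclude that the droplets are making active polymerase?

The signal arises in three stages. Ribosomes translate the polymerase, the polymerase joins nucleoside triphosphates into aptamer RNA, and the aptamer binds a dye and makes it fluoresce. Whenever you meet a chain like this, ask whether something already in the mix could do the job you are crediting to the new protein.

Sometimes it can. If you supply CDP in place of CTP and ask newly made nucleoside diphosphate kinase, or NDK, to convert it, leaving out purified NDK does not ensure that the activity is gone. Preparations of the chaperone trigger factor can carry high NDK-like activity that survives stringent repurification, and other components contribute background as well. For that experiment, you omit trigger factor, repurify the remaining proteins and wash the ribosomes.

Now look at our ingredients. All four nucleotides are already triphosphates, and the step we have made dependent on translation is polymerization. Whether the stray activity is host NDK or adenylate kinase, it only moves phosphate groups between nucleotides. Neither enzyme can read a promoter or build an aptamer, and our mix contains energy enzymes of this kind on purpose.

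So we run the experiment in the ordinary way. Assemble one master mix on ice with the template DNA and dye. Divide it, and add a dilution series of polymerase mRNA, with water for the usual blank. Emulsify each portion in the same way, incubate at 37°C, and image at regular intervals with fixed exposure settings. Take the mean fluorescence of similarly sized droplets, subtract the blank, and plot the result against time for each dose. Then compare the slopes after the initial lag.

Keep the standard mix, trigger factor included, and read the mRNA-dependent rise as evidence that the droplets are making active SP6 polymerase.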